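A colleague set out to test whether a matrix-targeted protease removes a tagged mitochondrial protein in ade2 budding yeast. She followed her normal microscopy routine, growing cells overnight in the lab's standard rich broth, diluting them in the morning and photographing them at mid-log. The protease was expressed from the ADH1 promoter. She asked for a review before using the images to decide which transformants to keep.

These images cannot justify discarding any transformant. Mitochondrial mf-Lon produces detectable loss in ade2 cells only once adenine shortage slows their growth, however steadily it is expressed. Her routine kept the cells well fed, so working clones would probably look negative.

She should repeat the test in synthetic medium containing, per litre, 6.7 g yeast nitrogen base without amino acids, 20 g glucose, 380 mg leucine, 76 mg of each other standard amino acid, 7.6 mg para-aminobenzoic acid and just 19 mg adenine. A ura3 strain also needs 76 mg uracil. Each fresh colony goes into 5 mL in a 50 mL tube for 16–18 hours at 30°C and 180 rpm, with no dilution afterwards.

She should then image the reddened cultures alongside simultaneously harvested controls without protease or degron. In a working clone, most cells should lose most of their tagged GFP. Simply growing longer in rich broth is no dependable substitute, because adenine-supplemented YPD gives little or no loss and plain YPD is untested.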